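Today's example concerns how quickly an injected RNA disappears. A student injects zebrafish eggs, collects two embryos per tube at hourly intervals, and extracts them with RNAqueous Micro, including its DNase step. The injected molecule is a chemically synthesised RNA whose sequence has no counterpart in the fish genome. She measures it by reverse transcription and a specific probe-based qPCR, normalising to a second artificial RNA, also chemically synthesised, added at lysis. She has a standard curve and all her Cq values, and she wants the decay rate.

She should keep these preparations and fit the decay as usual. Convert each Cq to an amount with the standard curve, correct for recovery using the RNA added at lysis, and plot the natural logarithm of that amount against time. If the points fall on a line, the decay constant is minus the slope, and the half-life is 0.693 divided by that constant.

Some of you may be uneasy about the kit. With so few embryos, the RNAqueous DNase step can leave genomic DNA behind, and that inflates expression estimates whenever the primers can copy the gene itself. For such a target, we would favour the RNeasy Plus Micro DNA-binding column and check for residue with a multicopy repeat assay, omitting reverse transcription.

But look at what she is measuring. Her target is absent from the genome, as is her normaliser. Both were made chemically, so no transcription template came along with them either. Leftover fish DNA offers these assays nothing to amplify. Her routine controls are enough, and changing kits or digesting again would not improve her answer.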